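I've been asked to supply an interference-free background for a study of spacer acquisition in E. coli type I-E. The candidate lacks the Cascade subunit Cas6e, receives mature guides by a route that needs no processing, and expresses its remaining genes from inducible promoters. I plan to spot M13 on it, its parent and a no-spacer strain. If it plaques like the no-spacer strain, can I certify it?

The obvious objection is that losing the processing nuclease just starves the complex of guides, but these arrive ready-made.

What bothers me more is certifying an absence with a test chosen because it flatters the intact system. Every readout has a floor, and whatever works too feebly to clear it looks the same as nothing. Rare tumour cells in blood get undercounted that way: directly labelled antibodies show cells rich in the marker protein and miss most of the dim ones.

My deletion strain could be the dim cell. If it still destroys some target DNA, we would attribute its acquisition behaviour to an absence of interference that was never real. Plaques can miss weakened interference altogether, probably because successive infection cycles swamp it. The evidence is narrow, but a variant with no phage protection can still cut transformation about tenfold.

So I'll induce all three strains, make three independent competent batches, and electroporate about 10 ng each of empty, target and seed-mismatch escape plasmids. I'll take log10 of empty over target efficiency and subtract the no-spacer value. The parent should score near 2, and the escape plasmid should behave like empty vector. I'll write "undetectable" only if the candidate's confidence interval includes zero and excludes 0.5, my working margin.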